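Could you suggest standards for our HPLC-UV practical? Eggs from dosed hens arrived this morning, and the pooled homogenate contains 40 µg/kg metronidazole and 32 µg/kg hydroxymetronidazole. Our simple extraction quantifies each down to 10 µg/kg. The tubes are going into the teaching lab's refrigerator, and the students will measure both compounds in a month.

Normally you would bracket today's concentrations, but these residues decline under refrigeration, whichever detector you use. Expect roughly 40 × 0.4 = 16 µg/kg metronidazole and 32 × 0.25 = 8 µg/kg metabolite by class day. The latter is below your limit.

Freeze single-use tubes at −20 °C today, where both should last the month, and use matrix-matched standards spanning 10 to 60 µg/kg. If you must refrigerate, validate a concentrating solid-phase extraction and calibrate from about 3 µg/kg upward. The loss estimates are thinly supported, so reassay replicate tubes against fresh standards well before class.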